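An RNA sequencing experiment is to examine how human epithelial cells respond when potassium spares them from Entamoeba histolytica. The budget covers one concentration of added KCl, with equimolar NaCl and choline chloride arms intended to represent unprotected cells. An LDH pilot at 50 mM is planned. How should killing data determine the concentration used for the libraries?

Pilot every salt at 12.5 as well as 50 mM, against no addition. Both controls can block most killing at 50 mM, so the supposedly unprotected libraries could come from protected cells.

To derive a better dose, write the fraction of killing that remains as f = 1/[1 + (c/H)ⁿ], with dose c, half-inhibitory concentration H and slope n. The useful contrast is f(control) − f(KCl). At very low doses both terms approach one, and at high doses both approach zero. The contrast vanishes at either end, even when potencies differ. For equal slopes, it peaks at c = √[H(KCl) × H(control)]. A threefold potency gap, roughly that for NaCl, puts this near 1.7 times H(KCl).

If a control protects, you therefore need H. Titrate all three salts from a few millimolar to 50 mM, plus potassium sulfate at half molarity, expressed as potassium. Check the fits and confidence intervals. Commit to sequencing only if the potassium salts agree and both controls need more, and choose a dose between the potassium midpoint and the nearer control's.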